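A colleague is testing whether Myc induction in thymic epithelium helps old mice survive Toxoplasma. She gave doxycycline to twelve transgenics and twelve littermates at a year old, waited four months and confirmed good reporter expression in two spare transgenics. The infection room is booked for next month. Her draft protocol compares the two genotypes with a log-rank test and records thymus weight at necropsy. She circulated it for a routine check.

**Review.** The induction appears to have worked, but this design could easily miss real protection. A positive reporter is just as typical of a thymus that stays small as of one that regrows, and only about four of her twelve are likely to have regrown. The transgenic survival curve would mostly describe mice with ordinary aged thymi. Necropsy weights cannot repair this, as the infection causes thymic atrophy within days.

She should postpone and bring the induced cohort to at least 36, with spares and matched controls, allowing three to six months for recovery. Evidence for the response rate is slim, so imaging her present animals would be a useful pilot.

Meanwhile, she should pair ultrasound volumes with thymic cell counts from uninfected young, old and induced mice. A fitted line will give the volume equivalent to 1.5 times the old-control mean, a reasonable threshold for enlargement.

Every mouse should then be scanned and assigned shortly before infection. Protection through regrowth predicts that enlarged transgenics outlast both unenlarged transgenics and littermates, with young mice as the benchmark. Her original test should still be reported, together with the proportion responding and each group's prior health.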